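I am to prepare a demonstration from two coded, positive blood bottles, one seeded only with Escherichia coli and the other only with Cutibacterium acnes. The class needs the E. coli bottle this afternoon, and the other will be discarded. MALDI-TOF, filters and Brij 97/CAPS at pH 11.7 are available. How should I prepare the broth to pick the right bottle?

Stripping out the blood could cost me some bacteria too, as selective treatments often overreach. I remember that staining detergent can pull a protein from parasite cysts and fake its absence. Two minutes in this buffer plus filtration can similarly lose thick-walled C. acnes, reportedly by lysis. Labs disagree, so if I needed to name that species I would test its tolerance first.

But the loss misleads only when a missing identification counts as evidence. I will choose by a positive match to E. coli, which tolerates the method, and vanished C. acnes cannot produce that match.

So I'll mix 1 mL from each bottle with 0.5 mL of buffer, wait two minutes, filter, wash three times and spot duplicates with formic acid and matrix. The bottle reading E. coli goes to class.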